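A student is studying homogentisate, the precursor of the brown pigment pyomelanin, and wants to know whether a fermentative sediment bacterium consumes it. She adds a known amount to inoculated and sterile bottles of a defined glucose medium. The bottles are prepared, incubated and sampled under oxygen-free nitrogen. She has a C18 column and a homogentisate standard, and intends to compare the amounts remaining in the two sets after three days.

Take the samples at three days as planned, and compare the inoculated bottles directly with the sterile ones. The reason lies in the balance that sets the homogentisate (HGA) concentration:

HGA remaining = HGA added + HGA produced − HGA oxidized spontaneously − HGA consumed by cells.

In an aerated, pigment-forming culture, the oxidation term is large. Free HGA can be mostly gone long before darkening finishes, which is why anyone seeking the precursor in such a culture should sample at the first trace of brown.

These bottles are kept under oxygen-free nitrogen. Air cannot drive the oxidation, and the usual HGA-forming enzyme, HppD, also needs oxygen. Both middle terms are therefore negligible, leaving the amount added minus the amount consumed. There is no brief peak to catch and no colour onset to wait for. An endpoint gives any consumption time to become measurable.

1. Withdraw equal volumes from replicate inoculated and sterile bottles on day three.
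2. Still under nitrogen, spin at 16,000 × g for 10 min and add 100 µL of glacial acetic acid to each mL of supernatant. Spin again and store at −20°C.
3. Dilute each sample threefold with 10 mM acetic acid and filter it at 0.45 µm.
4. Load 20 µL onto the C18 column (4.6 × 250 mm, 5 µm), and run 90% 10 mM acetic acid with 10% methanol at 1 mL/min.
5. Integrate the HGA peak at 290 nm, confirming its position with a spiked sample. Convert area to concentration with a standard curve, and multiply by 3.3 for the acid addition and dilution.
6. Calculate the fraction removed as 1 − (mean inoculated concentration ÷ mean sterile concentration).

The sterile bottles account for any loss unrelated to the cells. A difference clearly larger than the variation between replicates indicates that the culture removed HGA, although it does not identify the products.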